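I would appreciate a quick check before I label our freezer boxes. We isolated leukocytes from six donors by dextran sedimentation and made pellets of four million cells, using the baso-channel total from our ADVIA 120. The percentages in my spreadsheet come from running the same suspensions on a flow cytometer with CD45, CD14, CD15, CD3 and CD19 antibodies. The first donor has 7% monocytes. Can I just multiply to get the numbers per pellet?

Yes, go ahead. Trouble arises when isolated cells are classified by peroxidase staining, because neutrophils lose myeloperoxidase during preparation and some get counted as monocytes. Your percentages come from surface lineage markers, which do not depend on that enzyme. Your only ADVIA figure is the baso total, and its nuclear measurement is unaffected.

Multiply each flow fraction by four million. For the first donor, 0.07 times four million gives 280,000 monocytes per pellet. Do the same for the other cell types and donors, and label the boxes without any correction or recount.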